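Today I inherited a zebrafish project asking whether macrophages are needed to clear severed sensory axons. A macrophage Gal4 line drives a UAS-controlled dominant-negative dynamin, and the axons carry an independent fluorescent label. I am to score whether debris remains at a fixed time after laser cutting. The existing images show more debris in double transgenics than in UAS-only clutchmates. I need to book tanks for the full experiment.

These images come from larvae sorted by which transgenes they inherited. Every double transgenic received the Gal4 insertion and its neighboring variants, and no UAS-only larva did. The extra debris therefore reflects dynamin inhibition together with anything the driver does independently.

That second contribution can dominate. In fly pupae, the repo-GAL4 driver with no effector can keep upwards of half of neuromuscular junctions from dismantling on time. Support for that figure is slim, and it tells me nothing numerical about fish, so I will look directly.

My first booking must provide Gal4-only larvae. Crossing heterozygous carriers should already produce them, so I will keep them, cut their axons in the same sessions and confirm genotypes. If microscope time runs short, I will drop extra time points first.

From the fraction of double-transgenic axons leaving debris, I will subtract the greater of the two single-transgenic fractions, estimating uncertainty by larva. I will also compare developmental stages. If Gal4-only fish clear debris poorly, I will backcross or obtain another macrophage line before collecting more images.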